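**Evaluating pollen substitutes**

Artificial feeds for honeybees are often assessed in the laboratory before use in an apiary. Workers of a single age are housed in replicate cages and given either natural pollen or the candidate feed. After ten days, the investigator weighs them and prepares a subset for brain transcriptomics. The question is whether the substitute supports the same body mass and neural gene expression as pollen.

Classify every sampled bee as nurse-like or forager-like before selecting brains. Both states appear by day 8, even in unlit cages, and their proportions vary greatly between cages. Forager-like bees are lighter, so a chance excess can make an adequate feed look poor. State can also be associated with roughly tenfold more brain genes than microbiota manipulation, although its size relative to diet must be measured.

Sample generously and randomly. Extract each unwashed, gutted abdomen in hexane for ten minutes, concentrate to about 100 µL, and quantify hydrocarbons by GC–MS. Group their relative abundances by Ward's method on Euclidean distances, including hive nurses and pollen foragers as standards. Verify the groups against weights and blind hypopharyngeal gland scores within each diet, since nutrition affects both.

Next, test whether diet predicts state in a binomial mixed model with cage nested in colony. If so, maturation is part of the feed's effect, so sequence a random subset and report both state-adjusted and unadjusted estimates. If not, balance states by a predetermined rule and include state in the weight and expression models.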